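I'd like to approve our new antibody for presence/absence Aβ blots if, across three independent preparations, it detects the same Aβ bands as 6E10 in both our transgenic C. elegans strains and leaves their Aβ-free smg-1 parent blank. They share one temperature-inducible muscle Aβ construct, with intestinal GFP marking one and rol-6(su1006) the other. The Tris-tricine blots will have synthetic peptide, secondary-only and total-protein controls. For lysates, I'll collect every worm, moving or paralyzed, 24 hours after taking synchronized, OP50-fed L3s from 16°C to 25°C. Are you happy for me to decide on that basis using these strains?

The smg-1 parent lacks both Aβ and the transformation markers, so a band confined to one transgenic strain could in principle come from its marker. Here, though, one strain carries GFP and the other rol-6. Neither marker could readily explain matching bands in both, especially bands that also line up with 6E10. The shared Aβ construct is the natural source.

I next wonder whether 6E10 is a fair reference in a worm. It was raised against human Aβ and recognizes a stretch near the amino terminus, which the human transgene supplies. In mammalian samples it also sees APP and some of its fragments, but the worm's APP relative lacks the Aβ sequence, so that ambiguity disappears. Worm-expressed Aβ can lose its first couple of residues, leaving a peptide that 6E10 still detects but that an antibody requiring the intact terminus would miss. That could make a good antibody fail this comparison. It would not make a bad one pass, and the synthetic peptide lane would help interpret such a failure.

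Induction depends on warming to disable the temperature-sensitive RNA surveillance machinery, and shifting synchronized L3s from 16°C to 25°C uses the system as intended. Twenty-four hours should give ample peptide. Collecting moving and paralyzed worms together avoids selecting on phenotype, and differing expression between strains matters little for a presence or absence call. Cross-reaction with OP50 or ordinary worm proteins would show in the parent prepared the same way. The secondary-only control covers detection background, while total protein rules out an underloaded parent lane. A host protein induced by Aβ toxicity remains conceivable, but it would have to mimic the 6E10 band pattern in both strains across three preparations, which is too remote to justify another experiment.

Tris-tricine gels suit a peptide this small, and the decision doesn't require assigning the higher bands to particular oligomers. Yes, I'm happy for you to use these strains and approve the antibody for these blots if it meets your stated criterion.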